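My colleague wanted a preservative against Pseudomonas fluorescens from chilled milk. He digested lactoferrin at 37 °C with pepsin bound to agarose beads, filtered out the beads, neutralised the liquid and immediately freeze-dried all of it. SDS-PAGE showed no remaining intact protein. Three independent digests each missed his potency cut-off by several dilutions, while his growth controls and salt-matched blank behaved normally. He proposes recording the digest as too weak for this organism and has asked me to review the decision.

The pepsin left with the beads, so digestion ended without the sample ever going above 37 °C.

A weak lactoferrin digest deserves a second look when the enzyme has been inactivated by heating, typically at 80 °C for 15 minutes. That treatment can remove most of the antibacterial activity, even though lactoferricin itself tolerates heat, because the mixture may rely on other components. In that case, one would retest a digest stopped at pH 8.0 before rejecting it. Here there was no such treatment, and his measurements already describe unheated material.

The ordinary reading therefore holds. He tested the hydrolysate without size fractionation, confirmed digestion on a gel, and missed the cut-off repeatedly by more than the one dilution expected from assay noise. Poor activity is also plausible, since these digests vary greatly in their effect on different species.

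I told him to go ahead. He should record the preparation, strain and inhibition endpoint, mark this digest as too weak against this target, and move to his next candidate.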